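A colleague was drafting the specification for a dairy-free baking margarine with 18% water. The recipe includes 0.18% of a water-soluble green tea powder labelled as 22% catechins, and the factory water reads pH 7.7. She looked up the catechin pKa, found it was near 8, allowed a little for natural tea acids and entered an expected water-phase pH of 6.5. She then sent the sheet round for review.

The estimate describes only 22% of what goes into the tank. The other 78% may decide the pH, because catechins keep best near or below pH 4 and a supplier has reason to blend in acid. A few percent of food acid in the powder could use up all the bicarbonate in ordinary tap water.

Her dose divided by the water fraction is 0.18%/0.18, or about 10 g/L. At that strength, a better provisional entry is a pH in the low fours, some two units below her figure. This expectation rests on a single commercial product in which added acid is unconfirmed, so her brand may lower the pH much less.

Before the sheet is approved, she should ask the supplier about acidulants, carriers and solution pH. Most importantly, she should dissolve 1.0 g of her lot in 100 mL of factory water and measure it. She can then confirm the value by melting finished margarine at 80 °C and reading the separated water at room temperature, alongside water from a batch without the powder.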